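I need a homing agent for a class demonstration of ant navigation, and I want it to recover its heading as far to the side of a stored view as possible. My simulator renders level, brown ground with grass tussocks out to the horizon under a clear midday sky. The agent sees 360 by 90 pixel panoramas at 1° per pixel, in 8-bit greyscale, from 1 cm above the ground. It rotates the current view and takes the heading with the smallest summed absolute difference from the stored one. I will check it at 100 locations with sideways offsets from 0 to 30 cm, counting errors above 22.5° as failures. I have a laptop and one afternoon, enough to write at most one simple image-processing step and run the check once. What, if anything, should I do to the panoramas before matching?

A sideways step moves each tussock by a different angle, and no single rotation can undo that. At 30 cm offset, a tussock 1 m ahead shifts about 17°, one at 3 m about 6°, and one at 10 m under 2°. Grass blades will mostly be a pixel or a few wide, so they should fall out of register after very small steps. That applies mainly to nearby blades, though. Distant vegetation barely moves, and blurring away the blades would also erase its small, stable features.

So which pixels will contribute most to my sum? A clear midday sky is probably much brighter than grass or soil. If sky is around 220 and grass around 60, each pixel where grass replaces sky costs 160, while confusing two shades of grass might cost 20. From 1 cm up, the nearest tussocks cover the most sky, and they also move the most. The risk is that the match will line up their silhouettes at the expense of the true heading.

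Making the sky black would cut that 160 to 60 and leave the distant texture intact, giving it more relative weight. I will therefore set sky pixels to zero in both stored and current panoramas and keep every other intensity. Before running the check, I will inspect one panorama to confirm that my threshold selects only sky, and that the grass is closer to black than to the original sky.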